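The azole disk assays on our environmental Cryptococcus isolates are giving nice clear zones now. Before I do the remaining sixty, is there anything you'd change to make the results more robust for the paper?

Clear zones mean the assay is working, so I'd just fix the conditions and carry on.

- Keep the agar (usually Mueller-Hinton with 2% glucose and methylene blue, 4 mm deep), 0.5 McFarland inoculum, temperature and reading time constant.
- Include a QC strain such as Candida parapsilosis ATCC 22019 and a Cryptococcus reference such as H99 in every batch, recording disk lots.
- Test isolates on two separate days, measure coded plates at about 80% growth reduction, and photograph them with a ruler.
- Confirm small zones, colonies within zones and a few typical isolates by broth microdilution.

Report diameters rather than calling isolates resistant, since Cryptococcus has no established azole disk breakpoints. Freeze stocks now, because azole heteroresistance can shift with passage.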